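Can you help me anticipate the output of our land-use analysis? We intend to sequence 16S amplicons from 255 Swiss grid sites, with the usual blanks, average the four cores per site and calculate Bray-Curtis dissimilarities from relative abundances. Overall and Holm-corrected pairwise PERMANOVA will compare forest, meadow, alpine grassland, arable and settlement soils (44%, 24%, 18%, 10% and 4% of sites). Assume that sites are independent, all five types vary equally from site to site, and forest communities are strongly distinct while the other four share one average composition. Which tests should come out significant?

The five groups contain about 112 forest, 61 meadow, 46 alpine grassland, 26 arable and 10 settlement sites, so the most obvious difference besides composition is sample size. PERMANOVA can mislead in unbalanced designs when dispersions differ, particularly when a small group is the more variable one. Here dispersion is equal and sites are independent, so labels are exchangeable among the four non-forest types. Imbalance reduces power without inflating false positives, provided each pairwise test permutes only the two groups being compared.

Extraction and primer biases do not cancel exactly in Bray-Curtis dissimilarities, and averaging cores reduces apparent variation. However, every site has four cores, and a common protocol should distort identical compositions in the same way. A spurious difference would require a bias specific to land use, which nothing here suggests.

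The weakest real comparison is forest against settlement, but ten sites against 112 should suffice for a strong difference. Holm correction across ten pairs sets the strictest threshold at 0.005, which is reachable with 999 permutations and comfortably so with 9,999.

The overall test should therefore be significant, as should all four comparisons of forest with meadow, alpine grassland, arable and settlement soils. The six comparisons among non-forest types should be non-significant, with at most about a 5% chance of any false positive among them. The overall result would reflect the distinctness of forest alone.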